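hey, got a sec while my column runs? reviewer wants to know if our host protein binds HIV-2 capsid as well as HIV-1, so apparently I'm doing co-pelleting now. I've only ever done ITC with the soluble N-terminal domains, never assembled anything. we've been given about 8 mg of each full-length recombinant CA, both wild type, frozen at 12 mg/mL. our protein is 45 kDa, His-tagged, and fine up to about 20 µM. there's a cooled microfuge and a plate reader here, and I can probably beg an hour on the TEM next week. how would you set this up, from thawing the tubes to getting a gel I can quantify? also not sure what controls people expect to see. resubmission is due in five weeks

I'd assemble both in potassium glutamate, add your protein and spin. HIV-2 CA assembles poorly or not at all in the NaCl used for HIV-1, even with IP6, whereas glutamate works for both. This may not hold in every lab, so pilot it with NaCl alongside.

Thaw on ice, aliquot, and exchange what you need into 50 mM HEPES pH 7.0, 100 mM potassium glutamate, 1 mM TCEP. Clear at 20,000 g for 10 minutes. Try 200 µM CA (about 5.2 mg/mL) in 50 mM HEPES pH 7.0, 1 M potassium glutamate and 1 mM IP6, adding CA last. Incubate for an hour at 37 °C, following A350, and check that both pellet well. Stay at pH 7.0 for cones and tubes, since HIV-2 makes mostly small spheres at pH 6.

For binding, add your pre-spun protein at 2 to 5 µM to assembled CA (about 80 µM final) in 30 µL, keeping glutamate and IP6 constant, because wild-type assemblies can fall apart when they drop. After 30 to 60 minutes at room temperature, save 5 µL as input and spin at 20,000 g for 15 minutes at the same temperature. Point the hinges outward so you can find the pellets. Remove the supernatant, skip washing, and resuspend to the volume you spun.

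Dilute samples about fivefold so the salt doesn't distort the lanes, and load warm, since potassium precipitates SDS. Run equivalent input, supernatant and pellet fractions, and stain with Coomassie. Subtract the amount pelleting without CA, then normalise to pelleted CA, using a lighter loading if it saturates. Do three independent assemblies, ideally titrating 1 to 15 µM.

The essential control is your protein alone in identical buffer, so run that first. People also expect CA alone, a nonbinder such as MBP, and a known binder such as a CPSF6 peptide fusion. Add a binding mutant if you have one. Use the TEM hour to confirm ordered assemblies, since aggregates pellet too.

High salt can suppress binding, so an HIV-2 negative only counts if HIV-1 works alongside it. The fallback is disulfide-stabilised A14C/E45C tubes, which tolerate physiological salt. The HIV-2 equivalent would need validating, so order both constructs now. If your protein bound the N-terminal domain, matched ITC is useful insurance.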